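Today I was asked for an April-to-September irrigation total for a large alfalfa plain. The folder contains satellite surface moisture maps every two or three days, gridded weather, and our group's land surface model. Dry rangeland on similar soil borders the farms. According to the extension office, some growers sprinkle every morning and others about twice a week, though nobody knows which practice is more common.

Surface moisture reflects how water was delivered as well as how much. In a model, pulses can sustain wetter soil than an identical total supplied nonstop, and a mere 0.01 cm³/cm³ can change inferred irrigation by 20% or more. Assuming nonstop supply could put me roughly half too high for morning watering, or a third for twice-weekly watering, without spoiling weekly correlation.

Other groups' results are mixed, so I will test our model first. I will give each schedule equal water and compare mean moisture at overpass times. Changing the total supplies S = Δmoisture/Δirrigation, and (pulsed moisture − nonstop moisture)/S approximates the error.

After checking for offsets over the rangeland, I will do a separate retrieval for each reported practice, with about 100 amounts per 24-day window. The weights are exp(−Σ(observed − simulated)²/(2σ²)) over the window, with σ the observation error standard deviation. I will normalize them, subtract precipitation from the weighted mean input, and carry resampled states forward. My report will give the range between the schedules.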